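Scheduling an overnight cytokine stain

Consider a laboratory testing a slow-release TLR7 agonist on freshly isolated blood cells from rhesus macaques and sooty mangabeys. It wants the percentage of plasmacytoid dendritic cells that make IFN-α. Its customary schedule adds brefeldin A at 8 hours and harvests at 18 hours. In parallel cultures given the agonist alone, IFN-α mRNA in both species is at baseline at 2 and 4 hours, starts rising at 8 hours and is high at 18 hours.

The customary schedule suits this stimulus. A late block undercounts responders when they have already secreted their cytokine and shut down. That is the risk with inactivated SIV, whose early, short burst in mangabeys calls for brefeldin A at about 2 hours. With this formulation, however, expression is only beginning at 8 hours in either species, so there is no earlier burst to lose. Add brefeldin A at 10 µg/mL at 8 hours, harvest at 18 hours, and compare the positive percentages against unstimulated controls in the ordinary way.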